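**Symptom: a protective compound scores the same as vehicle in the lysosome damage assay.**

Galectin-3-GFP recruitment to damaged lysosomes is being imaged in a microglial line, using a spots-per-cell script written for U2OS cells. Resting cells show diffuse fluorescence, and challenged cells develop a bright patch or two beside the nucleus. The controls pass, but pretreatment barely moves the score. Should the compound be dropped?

**Action:** Rescore the saved images first. A large patch can lose much of its galectin and still count as one spot, so counting can pass the controls yet miss partial protection.

Check that the size filter keeps whole patches. For each cell, sum the punctum areas, and divide mean punctum fluorescence by mean fluorescence in the remaining cytoplasm. Make these your main readouts. Cells without puncta have zero area and no ratio, so report their frequency. If both readouts fall, recruitment is probably reduced, provided cell number and lysosome clustering are unchanged.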